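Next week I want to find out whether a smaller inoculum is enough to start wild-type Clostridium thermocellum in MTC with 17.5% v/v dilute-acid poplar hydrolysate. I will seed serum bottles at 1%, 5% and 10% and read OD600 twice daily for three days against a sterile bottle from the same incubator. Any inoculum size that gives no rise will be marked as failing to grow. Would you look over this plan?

Change the rule for failure. C. thermocellum can lighten this medium until it reads below the sterile bottle, so lost color can conceal added cells. The evidence is negative readings and fading seen by eye, without a color measurement.

Keep your blank for bottles whose OD climbs strongly. For a flat bottle, centrifuge samples of culture and blank, protected from air, and promptly read both supernatants at 600 nm against water. Matching supernatants mean that the flat trace stands. A clearly negative trace already shows a mismatch.

For a lighter supernatant or a negative trace, the first thing to try is a subtraction, which is standard photometry but untested in this system. From time zero onward, read each whole sample against water, spin it clear without air exposure, and promptly read its supernatant at the same path length. Follow whole-sample OD minus supernatant OD, treating the sterile bottle identically.

Precipitate also pellets, so confirm apparent or borderline gains with cell counts. Accept the smallest inoculum that gives either a strong ordinary rise or a confirmed corrected one.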